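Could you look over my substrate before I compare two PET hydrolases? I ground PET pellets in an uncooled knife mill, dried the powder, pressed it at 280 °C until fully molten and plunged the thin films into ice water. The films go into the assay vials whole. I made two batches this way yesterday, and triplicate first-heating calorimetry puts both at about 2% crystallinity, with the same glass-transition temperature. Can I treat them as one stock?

Your powder was completely melted after it left the mill, and that settles the main concern. When PET goes straight from grinding into an assay, crystallinity can mislead, because milling can turn mobile amorphous material into a rigid, less digestible form without creating crystals. Melting erases that history. The structure of your films was set by the quench, which was the same for both batches, so your ordinary crystallinity comparison is appropriate.

I would go ahead as follows.

1. Confirm that you calculated crystallinity as (ΔHm − |ΔHcc|)/(140 J/g). Subtracting the cold-crystallization enthalpy from the melting enthalpy removes crystals that formed during the scan.
2. Pool the batches, setting aside any film that is hazy or bubbled.
3. Match the films for thickness, mass and exposed area, and assign them randomly to the two enzymes.
4. Run replicate digestions with enzyme-free blanks and compare product release.

You have no need to repeat the milling under liquid nitrogen or to test for grinding damage. Report the pressing and quenching conditions along with the crystallinity.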